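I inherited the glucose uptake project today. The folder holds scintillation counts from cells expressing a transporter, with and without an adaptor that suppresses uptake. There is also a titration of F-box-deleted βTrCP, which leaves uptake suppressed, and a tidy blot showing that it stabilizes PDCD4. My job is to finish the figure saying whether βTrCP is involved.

That blot only vouches for PDCD4. The construct could miss a dependent transporter across the whole titration. Precedent is thin, but I can't exclude βTrCP yet.

I need both paralogs knocked out, every allele sequenced, and each paralog returned separately, since Vpu's reliance on βTrCP2 shows they can differ. I'll divide counts without adaptor by counts with it, looking for collapse toward one and recovery on add-back. I'll also compare the ligase-binding mutant against wild type everywhere. Any gap surviving knockout might mean the mutation disturbs another partner.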